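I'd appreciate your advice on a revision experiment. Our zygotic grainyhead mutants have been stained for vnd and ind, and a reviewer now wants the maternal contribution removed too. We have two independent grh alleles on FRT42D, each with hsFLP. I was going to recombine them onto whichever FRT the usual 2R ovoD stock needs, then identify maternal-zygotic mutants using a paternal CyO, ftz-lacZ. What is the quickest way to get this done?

Keep your alleles on FRT42D. Matching the sites would waste generations, because the usual 2R ovoD chromosome is lethal over grh. It probably carries its transgene in grh, although that is an inference.

1. Cross virgins of each stock to FRT42D ubi-GFP males.
2. Warm the larvae to 37°C for one to two hours, two days running. Leave some unshocked to confirm that those females lay essentially only green eggs.
3. Mate non-Curly virgins to GFP-free males, using wild type for maternal loss and grh heterozygotes for combined loss.
4. Select GFP-negative embryos by hand before fixing. They derive from homozygous clones and will be scarce, so pilot the yield and detect vnd and ind together.
5. Count lacZ-positive embryos from the balancer fathers, expecting half. The ftz reporter may fail to show without maternal grh, so absent stripes do not prove zygotic loss. If the proportion is low, validate another marker or tell the reviewer that zygotic genotype is unknown.

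Show the range of patterns for both alleles at matched stages.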